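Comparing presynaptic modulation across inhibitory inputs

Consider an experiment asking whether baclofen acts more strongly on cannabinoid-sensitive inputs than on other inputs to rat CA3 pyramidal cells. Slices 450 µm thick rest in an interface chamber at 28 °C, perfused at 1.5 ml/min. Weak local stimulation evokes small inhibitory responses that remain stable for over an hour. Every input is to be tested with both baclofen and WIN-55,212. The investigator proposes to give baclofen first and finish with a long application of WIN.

The slowly perfused interface chamber is the deciding detail. Drugs enter and leave a thick slice gradually under these conditions, and a lipophilic compound such as WIN is especially slow to clear.

Reserving WIN for the end is an unnecessary restriction in some preparations. In submerged 300 µm slices at about 32 °C and 10-12 ml/min, a 2-minute pulse at 1 µM can identify a sensitive input and reverse after roughly 5 minutes of washing, although the evidence is limited. The present preparation lacks that rapid exchange, so there is no basis for expecting such recovery. The proposed order is correct, and it is carried out as follows.

1. Block ionotropic glutamate receptors and set the stimulus just above threshold. Stimulate at 10-second intervals until at least 5 minutes of steady responses have been collected.
2. Introduce 10 µM baclofen and wait for the response to settle, allowing for the slow chamber. Express the settled mean, including failures, as a fraction of baseline.
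3. Wash out baclofen and confirm recovery, which argues against rundown. If 5 µM CGP55845 is used to assist reversal, keep it present for the rest of the recording.
4. Record a fresh 5-minute baseline.
5. Introduce 1 µM WIN for at least 10 minutes, continuing until any suppression has levelled off. Allow ample time for penetration before calling an input insensitive.
6. Compare the final mean with equally long portions of the fresh baseline. Classify the input as sensitive if the reduction clearly exceeds their variation.
7. Discard the slice and clean the chamber and tubing before the next experiment.

The baclofen measurements are then grouped by the classification obtained afterwards. Because each was completed before WIN reached the tissue, persistent cannabinoid action cannot have influenced it.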